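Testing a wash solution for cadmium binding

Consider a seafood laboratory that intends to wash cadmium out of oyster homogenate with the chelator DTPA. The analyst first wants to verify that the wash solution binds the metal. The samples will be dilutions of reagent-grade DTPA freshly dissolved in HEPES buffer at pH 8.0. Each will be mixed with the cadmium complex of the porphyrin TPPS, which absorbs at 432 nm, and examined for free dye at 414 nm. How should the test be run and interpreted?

Rejecting a plain-buffer result because the project involves oysters would be a mistake. Concern arises when the sample contains protein, which can shift the reagent's absorption maximum and may conceal released dye. Evidence for that shift is thin, but it is the reason for trying 0.1% SDS with tissue extracts. Here the cuvette receives only DTPA in buffer, which has never touched the homogenate. With no protein present, the ordinary detergent-free reagent is correct.

1. Prepare mixtures that will contain 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0 once the sample is added. Collect all cadmium solutions as hazardous waste.

2. Make a blank with water in place of sample. Let its spectrum settle, and verify that its maximum lies at 432 nm.

3. Prepare 2 µM TPPS in the same buffer without cadmium. Its 414 nm peak shows what complete release looks like.

4. Prepare a positive control with EDTA in excess over the cadmium.

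5. Add the DTPA dilutions to separate mixtures, keeping the final volumes equal. Include concentrations below and well above 6 µM. The reagent contains more cadmium than dye, so a small amount of chelator may bind metal while freeing little TPPS.

6. Wait until the readings are steady, then scan each mixture from 400 to 450 nm.

7. Subtract the blank's absorbance at 414 nm from each sample's absorbance at that wavelength, and look for an accompanying loss at 432 nm.

If EDTA gives no response, remake the reagent. If EDTA responds but excess DTPA does not, check how the wash solution was prepared. If the controls behave and increasing DTPA raises the 414 nm band at the expense of the 432 nm band, conclude that the wash binds cadmium and accept the detergent-free result.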